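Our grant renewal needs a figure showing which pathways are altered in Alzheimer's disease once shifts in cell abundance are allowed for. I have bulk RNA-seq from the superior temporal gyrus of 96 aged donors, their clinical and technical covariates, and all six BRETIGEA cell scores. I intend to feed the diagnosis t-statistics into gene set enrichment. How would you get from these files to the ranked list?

Your ranking depends on the covariates, so default to five scores, omitting oligodendrocyte progenitors (OPCs). Their markers hardly covary in cortex, making that score unstable.

Verify this using median pairwise correlations among each type's top 100 markers. As rough guides, 0.1 is poor and 0.4 upward is workable. Also correlate scores across 100 random draws of 50 of the top 500 markers (25 of 250 for OPCs). Discard types failing both tests, fit diagnosis with the remaining scores and your usual covariates, and rank those t-statistics.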